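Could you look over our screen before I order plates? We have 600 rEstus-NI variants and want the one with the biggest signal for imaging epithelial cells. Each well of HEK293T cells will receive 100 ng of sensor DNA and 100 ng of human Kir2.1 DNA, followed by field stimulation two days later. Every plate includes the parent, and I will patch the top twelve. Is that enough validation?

Change the channel first. Kir2.1 alters the sensor itself, even when it passes no current. Expect your parent to lose about half its response, with a positive midpoint shift. Other variants may lose much more or much less, so parent wells cannot correct the ranking, and patching twelve winners cannot rescue good sensors you discarded.

1. Try chicken Kir2.2, which should cost a tenth of the signal or less. Its suitability for screening is less certain, so adjust its DNA dose against measured resting potential.
2. Clamp the parent and several variants from −120 to +80 mV, alone and with Kir2.2. Normalize fluorescence to −120 mV and fit a Boltzmann curve for each cell's midpoint.
3. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone).
4. Run the library if losses and shifts are small and the variants keep their order.

If you must retain Kir2.1, consider rebuilding on A79W, an S1 mutation that removes much of the suppression. Check that your variants keep that protection.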